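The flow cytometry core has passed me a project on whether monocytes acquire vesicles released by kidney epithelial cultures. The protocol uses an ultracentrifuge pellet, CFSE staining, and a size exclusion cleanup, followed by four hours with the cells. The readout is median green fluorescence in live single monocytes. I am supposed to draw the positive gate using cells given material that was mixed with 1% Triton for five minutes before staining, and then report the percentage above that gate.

That gate assumes the Triton tube contains nothing fluorescent for monocytes to collect. I have no grounds for that yet. Changing from a microscope to a cytometer leaves the sample chemistry untouched: unlysed vesicles and aggregated protein can both acquire CFSE and emerge in the column's early fractions. The two histograms might overlap almost entirely, and my gate would then label loaded cells as negative.

I will draw the gate from buffer and dye-only samples, and treat the Triton arm as a measurement. I will also carry unconditioned medium through the protocol to catch serum particles, although it cannot reveal aggregates from the kidney cells.

My priority is finding out whether the labeled particles disappeared. That means particle counts, bulk fluorescence, and electron microscopy on eluates with and without treatment. Membranes that are still present mean incomplete lysis. Fluorescent objects with no bilayer suggest aggregates, and I would then try gradient purification. I will also multiply the microliters of 1% Triton by 10^11 and divide by the particle count to approximate detergent molecules per lipid. Two or three leaves little margin, so I will pilot extra volume and time.

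Both arms will get the same input and the same eluate volume per tube. Titrating the untreated eluate will show whether the median responds to a substantial reduction. After excluding debris, doublets, and dead cells, I will use the medians to obtain 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across separate preparations.

If little remains, the source is plausibly detergent-sensitive. If most remains, I will write “cell-associated CFSE-labeled material” and leave vesicle uptake open. I will not equate a nonsignificant difference with no reduction. The direct evidence comes from imaging a single tumor vesicle source, so my own checks must decide whether it applies here, and stronger lysis is not a guaranteed solution.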